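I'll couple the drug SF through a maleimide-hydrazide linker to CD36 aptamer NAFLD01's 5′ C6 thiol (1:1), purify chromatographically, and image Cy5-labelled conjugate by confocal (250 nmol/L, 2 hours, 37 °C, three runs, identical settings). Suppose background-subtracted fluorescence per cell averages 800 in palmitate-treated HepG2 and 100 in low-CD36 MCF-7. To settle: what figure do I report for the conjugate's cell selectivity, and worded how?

The background-subtracted means give 800/100 = 8, and identical dosing and imaging settings make that a fair comparison, provided the detector is not saturated.

One concern is that the lines differ in more than CD36, including cell size, nonspecific endocytosis and palmitate exposure. These could shift the ratio, but ordinary size differences of roughly twofold or less would not explain eightfold. They limit attribution to CD36, which would need competition, knockdown or a scrambled aptamer, without invalidating the measured preference between cells.

Another is that Cy5 reports the label's location, while an acid-labile hydrazone can release SF in endosomes. Purification removes free starting material, and two hours in neutral medium should leave most conjugate intact before uptake. The signal is therefore a reasonable measure of binding plus uptake, although it does not measure released drug or potency.

The figure to report is about eightfold, with the spread of the three per-run ratios. Suitable wording is: "The Cy5-labelled conjugate showed approximately eightfold selectivity for palmitate-treated HepG2 over low-CD36 MCF-7 cells, measured as background-subtracted cell-associated fluorescence per cell by confocal microscopy (250 nmol/L, 2 hours, 37 °C, three runs)."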